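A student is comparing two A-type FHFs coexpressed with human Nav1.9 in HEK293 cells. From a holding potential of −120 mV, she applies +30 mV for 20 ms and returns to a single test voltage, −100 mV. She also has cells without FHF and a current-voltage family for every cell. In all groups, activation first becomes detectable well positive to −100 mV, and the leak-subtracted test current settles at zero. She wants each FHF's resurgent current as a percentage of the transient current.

Current flows after repolarization by three routes. Channels that are still open close quickly, giving a tail, T. Blocked channels are thought to release their blocker and conduct briefly, giving resurgent current, R, which in Nav1.9 peaks at about 2 ms. Inactivated channels may also recover and reopen, which probably explains a slow, sustained current, S, that needs no FHF. In inward magnitudes, the leak-subtracted trace is

I(t) = T(t) + R(t) + S(t).

Where S is substantial, the maximum over the step may belong to S. Subtracting the final current fails too, because it removes more S than was present at the early peak. At such voltages R needs its own early window.

If S is window current, its final size follows

S ∝ activation(V) × availability(V) × (V − Erev).

Here activation is effectively zero at the only test voltage, so the product vanishes however many channels recover. The traces agree, since they settle at zero. The sum reduces to I(t) = T(t) + R(t), and the ordinary peak measurement is valid.

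1. Normalize the leak-subtracted traces to each cell's transient peak and overlay the groups.
2. Find when the tail has largely decayed in cells without FHF. Beyond that time, I(t) is approximately R(t). Choose the earliest time these controls allow, because R is decaying too, and use it for all cells.
3. Take the largest inward current from then to the end of the step. Nothing grows later to compete with the hump.
4. Divide by the same cell's peak transient current, near −30 mV, and multiply by 100.
5. Compare the two FHFs, showing the control values alongside them to indicate how much residual tail and noise contribute.

She can report these percentages as resurgent current at −100 mV.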